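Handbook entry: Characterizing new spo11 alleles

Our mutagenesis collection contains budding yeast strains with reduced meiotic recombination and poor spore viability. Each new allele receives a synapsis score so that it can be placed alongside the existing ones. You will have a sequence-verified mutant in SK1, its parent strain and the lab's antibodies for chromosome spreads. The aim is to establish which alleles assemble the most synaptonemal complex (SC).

A quick score from long-arrested ndt80Δ cells can make a severe allele look mild. Some alleles regain SC in most nuclei and others hardly respond, so even their order is unreliable.

1. Make isogenic homozygous diploids with NDT80 intact and no other prophase block. This matters most, because extra time benefits alleles unequally.
2. Sporulate everything at 30°C, because cooling weakens many alleles.
3. Try hourly samples from 3 to 7 hours, then use each strain's Red1 and SC peak, because timing can differ.
4. Stain for Red1 and Zip1, and score at least 100 Red1-positive nuclei. Red1 supplies the stage matching, so answer a shortage by scanning more spreads.
5. Require two Zip1 lines for partial SC and lines throughout for full SC. A single line could be a polycomplex.
6. Enter (partial + full) / Red1-positive nuclei and full / (partial + full), which distinguish starting synapsis from finishing it.
7. Check flanking samples to exclude a ranking caused by timing.

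The bias from brief arrest in SK1 is not established. To find out, run arrested cultures beside the NDT80 set.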